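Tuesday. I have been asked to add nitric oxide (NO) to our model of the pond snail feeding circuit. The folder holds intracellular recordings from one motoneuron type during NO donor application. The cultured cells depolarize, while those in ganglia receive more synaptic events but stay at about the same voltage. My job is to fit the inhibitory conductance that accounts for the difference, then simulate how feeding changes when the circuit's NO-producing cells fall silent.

A donor recording shows only what extra NO does on top of the NO already present. Culturing removed this cell's NO-producing neighbors along with its synapses. If those neighbors saturate the response in the ganglion, I would get a flat trace with no opposing inhibition at all. My fitted conductance would be fictitious, and the simulation would miss the hyperpolarization that follows loss of NO. The extra synaptic events settle nothing, since excitation and inhibition can rise together.

So before fitting, I need to know whether the same dose works once the ganglion stops making its own NO.

First I will check where the producing cells sit. Being nearby is enough, because NO diffuses.

Next I will request two groups of ganglia. One gets 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours to inhibit NO synthase, and the other spends that time in vehicle. Both then get the dose used in culture, which bypasses the enzyme. The recipe rests on little evidence from a single cell type, so we should vary the incubation until any recovery levels off.

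For each cell I will read the potential between spikes at 30 seconds and 3 minutes, subtract the pre-donor value, and compare the groups directly. I also want to see whether inhibition makes the baseline more negative, and whether an NO scavenger does likewise.

Cadmium or low calcium would be quicker, but either could reduce NO synthesis and silence the calcium-activated potassium channels that NO inhibits. I could not interpret the outcome.

If the response returns toward its culture size, I will model a saturating NO effect with a high resting NO level, marking that level as inferred. If it stays flat, I will look into incomplete inhibition, drug access and changes caused by culturing, alongside opposing synaptic input. The conductance fit waits until then.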